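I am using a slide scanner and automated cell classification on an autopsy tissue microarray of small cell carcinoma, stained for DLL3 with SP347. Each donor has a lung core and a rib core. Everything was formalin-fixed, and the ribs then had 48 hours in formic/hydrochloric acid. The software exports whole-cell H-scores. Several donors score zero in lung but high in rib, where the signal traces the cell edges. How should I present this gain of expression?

Reporting a gain could mistake a processing effect for biology. Prolonged strong acid can give negative cells membranous SP347 staining and weaken real expression, and whole-cell scores hide location. Export membrane and cytoplasm separately, then inspect the images for genuine cytoplasmic granules. Mark membranous-only ribs "indeterminate, possible decalcification artefact", whatever their scores, and count them as neither positive nor negative. Resolve them with undecalcified tumour from those deposits, if available. Evidence for this effect is limited, so check it by putting known negative material through the same 48 hours beside a formalin-only match.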